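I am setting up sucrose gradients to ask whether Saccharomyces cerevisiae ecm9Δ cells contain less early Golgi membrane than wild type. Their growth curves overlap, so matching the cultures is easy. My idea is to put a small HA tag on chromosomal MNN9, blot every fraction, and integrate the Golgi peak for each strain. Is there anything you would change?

I would track Yol107w instead. Ecm9 helps prenylate the SNARE Ykt6, and without it the Golgi holds less Mnn9 and Anp1. A smaller peak could therefore mean less enzyme in the same amount of membrane, however small the tag. Bulky tags on these enzymes may even leave you without a strain, although ecm9Δ grows normally.

Yol107w tolerates C-terminal 3×EGFP in both backgrounds, so blot for GFP. Its cis specificity is unconfirmed, and the evidence covers one strain background. Check colocalization with Anp1 in wild type, and compare total and Golgi-fraction signal in both strains.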